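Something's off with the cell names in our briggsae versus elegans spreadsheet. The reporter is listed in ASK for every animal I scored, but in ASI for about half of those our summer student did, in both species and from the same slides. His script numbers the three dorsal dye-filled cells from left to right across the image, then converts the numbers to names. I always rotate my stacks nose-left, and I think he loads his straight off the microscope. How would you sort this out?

His script is almost certainly reversing the names in animals that face right. From nose to tail, the dorsal trio runs ASK, ADL, ASI, so counting from the left turns ASK into ASI whenever the nose points the other way. Randomly oriented worms would give you about half wrong in both species.

To confirm it, open ten of his ASI stacks and ten of his ASK stacks exactly as the script loads them, and note which way the nose points. The ASI calls should face right and the ASK calls left. Then rotate one ASI stack by 180 degrees and rerun it, which should change the call to ASK.

If that holds, you can repair the data without reimaging:

- Keep a copy of the original spreadsheet, and add columns for nose direction and corrected name.
- Record orientation for all his stacks with the calls hidden, then swap ASK and ASI in every nose-right animal, including any attached intensity measurements. ADL stays the same because it is in the middle.
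- Rescore by hand any worms that are nearly vertical, curled or missing a filled cell, since horizontal order is unreliable there.
- Change the script to take one click on the nose and another on the terminal bulb, and order cells along that axis. Have it flag anything without exactly three cells and save a labeled overlay. Rotating everything nose-left also works, but is easier to forget.

If any ASI calls survive, both of you should score those stacks blind in individual slices, because projections can mix the left and right sides of a rolled worm. In elegans, crossing in an ASI marker such as a daf-7 reporter in another color would settle any remaining doubt.

Check what else went through that script, too, as any other cells named by image position could have the same error.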